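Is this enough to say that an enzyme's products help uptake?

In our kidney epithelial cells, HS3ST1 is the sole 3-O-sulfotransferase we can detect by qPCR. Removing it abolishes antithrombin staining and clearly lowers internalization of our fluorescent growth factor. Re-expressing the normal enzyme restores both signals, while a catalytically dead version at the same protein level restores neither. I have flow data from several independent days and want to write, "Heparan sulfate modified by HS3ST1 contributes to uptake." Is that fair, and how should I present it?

Top answer: Yes, that sentence is supported, and you can write it up with the data you have.

These knockouts cause trouble when someone takes negative qPCR and lost antithrombin staining to mean that all 3-O-sulfate is gone, typically to argue that unchanged uptake makes it unnecessary. Other motifs can persist unseen, and it takes structural analysis to find them.

Your argument does not depend on their absence. Uptake fell, and it came back only with an enzyme capable of catalysis. Whatever else remains on the chains, HS3ST1's products contribute, so you do not need mass spectrometry for this claim. The standard analysis will do.

1. Apply the same live, single-cell gating to the parental, knockout, active rescue and inactive rescue samples, and take the median fluorescence of each.
2. Subtract each line's background. Use the control that accounts for surface-bound ligand in your assay, such as cells incubated on ice and washed identically.
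3. Average the technical replicates within each day, so that each independent experiment supplies one value per line.
4. For display, calculate relative uptake as 100 × corrected sample signal / corrected parental signal from the same day. Plot every day's value for all four lines.
5. Run the statistics on the corrected values before normalization, treating day as a block. Compare knockout with parental and active with inactive rescue, and report effect sizes with confidence intervals, adjusted for the two comparisons.
6. Show the expression data and antithrombin staining next to the uptake plot. They establish that both constructs were made at similar levels and that only one restored the modification.

Give the active versus inactive comparison the most prominence. It ties the effect to catalysis and answers concerns about clonal variation or off-target editing. Then keep your sentence as written, since "contributes to" is exactly what the experiment shows.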